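A neuroscientist would naturally assume that a neuron infected with labelling vectors will glow. Yet when a dilute driver vector switches on a fluorescent amplifier, the dilution that suits the hippocampus can leave cerebellar Purkinje cells dark. They probably need more driver to get the switch started.

Embryonic neurons grown on stripes of a guidance protein set a similar trap. A coating that repels one population leaves another evenly scattered, although those cells gather on stripes made with five times as much. In both cases, a dose chosen for a sensitive target makes a less sensitive one look incapable.

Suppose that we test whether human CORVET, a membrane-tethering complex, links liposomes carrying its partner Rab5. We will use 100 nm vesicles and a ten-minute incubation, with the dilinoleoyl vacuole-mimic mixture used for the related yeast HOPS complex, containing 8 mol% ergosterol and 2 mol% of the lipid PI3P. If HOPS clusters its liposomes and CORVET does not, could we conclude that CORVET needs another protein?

We could not. The membrane recipe was settled on one complex and is being asked to judge another, and anything below its own response threshold gives little more than background. HOPS, which accepts many lipid mixtures, corresponds to the hippocampal neuron, and PI3P to the driver. We might go hunting for a missing protein that does not exist.

Yeast CORVET needs about 10 mol% PI3P to tether efficiently, five to ten times the customary amount. For the human complex this is only a suspicion, so compare 2, 5 and 10 mol%, each with Rab-free and buffer-only controls. Rab-dependent clustering at the higher levels would show that no extra protein is required. Make room by reducing phosphatidylcholine (PC) to 37.6 mol% at the top dose, and keep every other ingredient, because yeast CORVET fails in plain dilinoleoyl PC and phosphatidylethanolamine even with ample PI3P.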